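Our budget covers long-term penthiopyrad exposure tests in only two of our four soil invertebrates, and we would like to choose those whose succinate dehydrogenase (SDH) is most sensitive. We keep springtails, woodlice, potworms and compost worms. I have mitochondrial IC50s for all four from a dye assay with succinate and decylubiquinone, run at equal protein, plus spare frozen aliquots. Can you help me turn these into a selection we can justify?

Rebuild the ranking before committing the money. Penthiopyrad competes with the decylubiquinone you added, and the resulting loss of apparent potency can vary by species. You could therefore drop the animal you most wanted to test. How large this bias is for SDH remains unclear, but you can check by adding 80 µM decylubiquinone to vehicle and partly inhibited reactions in the assay below.

First, adjust your spare aliquots to comparable uninhibited SDH activity, because unequal activity also moves IC50. Next, titrate penthiopyrad against succinate:cytochrome c reductase, relying entirely on membrane quinone. Use 10 mM succinate, cyanide, rotenone and uniform DMSO, and start with 45 µM oxidized cytochrome c. Fit the 550 nm rates after deducting a malonate blank.

Obtain a second curve for each animal with 20 mM glycerol-3-phosphate. It tests the same native quinone and complex III without SDH. Where its IC50 is much higher, rank the species by the succinate value. Flag any others as possibly involving complex III.

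Take the two lowest confirmed values as provisional choices, since uptake and metabolism also govern toxicity.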